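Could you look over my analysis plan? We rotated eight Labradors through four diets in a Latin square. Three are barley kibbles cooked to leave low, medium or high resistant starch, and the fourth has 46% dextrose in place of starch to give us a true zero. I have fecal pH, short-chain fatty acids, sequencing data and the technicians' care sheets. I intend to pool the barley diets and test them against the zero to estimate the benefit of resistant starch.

Feces from a dog with diarrhea can show high pH, low fatty acids and altered bacteria regardless of resistant starch intake. Your dextrose level can cause diarrhea, probably by pulling water into the gut, so the pooled test could simply compare well dogs with sick ones.

Start with the care sheets. Summarize stool score by diet (1 is liquid, 5 is hard, and 3.5–4 is ideal), along with intake, weight change and fecal dry matter. Experience differs among labs, so confirm what happened in your Labradors. Normal control stools would largely remove my concern.

Next, divide wet fatty acid concentrations by the dry matter fraction and run all six pairwise contrasts. Three similar kibbles, each equally far from the zero, point to a control problem.

If the control caused diarrhea, name that as the likely source of the gap, even if it survives the water correction. Base your conclusions on the tolerated barley diets, noting that cooking also varies among them. At low levels, even a fourfold spread in resistant starch may barely move total fatty acids or microbiota.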